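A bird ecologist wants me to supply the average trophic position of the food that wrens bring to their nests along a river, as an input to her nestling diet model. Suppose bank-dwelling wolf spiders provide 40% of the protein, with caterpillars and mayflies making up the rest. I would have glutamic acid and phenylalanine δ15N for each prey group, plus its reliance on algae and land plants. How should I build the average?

The spider entry needs my attention first. Riverbank wolf spiders seem to widen the glutamic acid minus phenylalanine gap, D, by much less than the customary 7.6‰, so the ordinary calculation likely undersells their position. I'll count their step apart, provisionally at 1.89‰: TP = 2 + (D − β − 1.89) / 7.64, with β the diet-weighted producer gap. They gain roughly three quarters of a level, which lifts her average by 0.3. I'll leave the insects on the ordinary formula, weight each group by protein, and send her that mean.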